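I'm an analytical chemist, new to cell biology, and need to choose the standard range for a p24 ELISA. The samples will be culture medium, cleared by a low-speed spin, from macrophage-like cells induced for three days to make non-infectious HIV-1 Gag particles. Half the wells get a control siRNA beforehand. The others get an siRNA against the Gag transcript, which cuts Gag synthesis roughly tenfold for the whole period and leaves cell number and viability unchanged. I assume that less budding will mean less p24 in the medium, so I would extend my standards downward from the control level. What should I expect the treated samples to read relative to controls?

The assay reports capsid antigen in the medium, so the expectation depends on how closely that antigen follows Gag production. The p24 sequence is part of Gag itself, and the siRNA reduces the supply of that very protein. A low-speed spin leaves both particles and soluble antigen in the sample, which could mislead if only budding were blocked and Gag escaped by another route. Here every route draws on the same diminished supply, and unchanged viability argues against extra leakage from dying cells.

Macrophage-like cells can retain particles in internal compartments, so an existing store might keep releasing antigen after synthesis falls. However, the siRNA is given before induction and acts throughout, leaving little opportunity to build such a store. Retention should affect both groups and is very unlikely to cancel a tenfold difference.

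If the construct lacks the viral protease, the particles contain uncleaved Gag, which some p24 kits detect poorly. That would lower both absolute readings while largely preserving their ratio, given the same detergent lysis. Finally, assembly depends on Gag molecules gathering at the membrane, so a tenfold reduction in synthesis can reduce release by more than tenfold. This affects how far down the standards should reach, without reversing the expected direction.

The treated samples should read roughly one tenth of the controls, possibly lower. The direction is highly likely, while the exact factor is less certain. Extending the standards downward is appropriate, ideally to about one hundredth of the control level if the kit's quantification limit allows, with controls diluted as needed to stay within the working range.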